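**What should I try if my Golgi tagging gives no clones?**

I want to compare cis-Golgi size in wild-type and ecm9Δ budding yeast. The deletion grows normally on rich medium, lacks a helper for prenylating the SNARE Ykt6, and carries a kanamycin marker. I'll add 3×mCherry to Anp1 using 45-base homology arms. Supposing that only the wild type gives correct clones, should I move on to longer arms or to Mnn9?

**Best answer**

Notice that you would be modifying a working component of the very system your mutation disturbs. An attachment can change how its carrier behaves, and two tolerable handicaps can add up to an intolerable one. Binding assays offer a loose precedent: a dye can make a peptide insoluble, for unknown reasons, so people label another peptide that binds the same site.

Your carrier is a mannosyltransferase subunit that helps build the wall. The tag probably weakens it a little, which ecm9Δ cannot afford despite its healthy growth. Longer arms wouldn't help that, and rare survivors might carry suppressors or shortened tags. Separately, this mutant's Golgi is depleted of both Anp1 and Mnn9, so even a viable fusion could make cisternae look smaller or absent.

Both standard markers are therefore poor choices, as is Vrg4, which supplies their substrate. Go outside mannosylation and use Yol107w, which accepts C-terminal 3×EGFP in both backgrounds. Transform the strains in parallel, with SEC7 tagging as a positive control. Check cis localisation against Anp1 in wild type, and measure total and punctate fluorescence in both strains before comparing sizes.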